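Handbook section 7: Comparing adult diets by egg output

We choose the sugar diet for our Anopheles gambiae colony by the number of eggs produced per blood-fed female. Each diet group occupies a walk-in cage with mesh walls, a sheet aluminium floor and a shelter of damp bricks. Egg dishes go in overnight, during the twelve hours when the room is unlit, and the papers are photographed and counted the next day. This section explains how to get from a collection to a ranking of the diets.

Collect the eggs for this comparison with a dim lamp aimed at each dish all night. In complete darkness, females in these cages often lay on the floor, probably because reflective metal resembles water and the dish is hard to find. A ranking from unlit dishes can therefore reflect where eggs landed as well as how many were laid.

1. Two to three days after the blood meal, cover a soaked sponge with filter paper in a 16 cm Petri dish. The sponge keeps the surface wet until morning.
2. Clean and mark several floor patches of known area, so that any eggs found there belong to this collection.
3. Before dusk, set the dish beside the bricks, because that is where the females rest.
4. **Direct a cool lamp at the dish and leave it on throughout the dark hours.** Start with the faintest light that picks out the paper, and limit spill onto the metal. Keep the normal room cycle, and check that its timer does not cut power to the lamp.
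5. In the morning, remove the dish, switch off the lamp and count both paper and patches. Estimate floor eggs as patch eggs × total floor area ÷ sampled area.
6. Calculate the capture fraction as dish eggs ÷ (dish eggs + floor eggs). Dish counts are a fair basis for comparison only if this is high and similar across cages.
7. Divide dish plus floor eggs by the number of blood-fed females, and rank the diets using replicate cages. Repeat any earlier unlit collections that lack floor counts, since there is no known correction factor.

Support for the lamp comes from practical experience in one facility, and no best brightness or colour is established. Before comparing diets, alternate a few settings, including no lamp, and adopt the dimmest that gives high capture for every cage.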